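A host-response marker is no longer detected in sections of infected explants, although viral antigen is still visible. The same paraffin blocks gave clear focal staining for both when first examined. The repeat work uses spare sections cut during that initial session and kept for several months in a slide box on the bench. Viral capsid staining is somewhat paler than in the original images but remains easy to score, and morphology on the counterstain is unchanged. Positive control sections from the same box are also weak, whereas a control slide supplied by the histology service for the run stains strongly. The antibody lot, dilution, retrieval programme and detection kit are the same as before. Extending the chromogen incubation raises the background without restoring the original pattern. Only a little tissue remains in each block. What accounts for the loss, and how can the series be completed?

The cut sections have almost certainly lost antigenicity through exposure to air and humidity. Weak stored controls beside a strong service control point to storage, and the abundant capsid antigen simply has more signal to spare. Tissue inside the blocks should still stain.

- Confirm by staining fresh and stored sections of the control block together, sparing your explants.
- Then have the explants cut at 3 to 4 µm with minimal refacing, and stain within days. Repeat the whole comparison, including mocks.
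- Keep spares sealed with desiccant at −20 °C.

If a block runs out, use its original images, reported separately. Stronger retrieval or tyramide amplification, optimised on stored controls, may partly rescue old slides, but their negatives remain uninterpretable.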